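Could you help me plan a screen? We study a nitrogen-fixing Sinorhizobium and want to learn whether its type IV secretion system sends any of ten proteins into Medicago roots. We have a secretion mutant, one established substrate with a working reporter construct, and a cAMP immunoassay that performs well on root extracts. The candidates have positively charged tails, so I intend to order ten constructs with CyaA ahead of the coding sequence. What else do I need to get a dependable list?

Order twenty constructs, so that every candidate is tested with CyaA at each end. This matters more than extra replicates. Type IV signals are usually C-terminal, but some substrates are efficiently delivered only when the reporter follows them. Neither a promising tail nor a relative's behaviour reliably identifies the right design.

1. Make CyaA–candidate and candidate–CyaA on the same backbone under the same promoter. Each fusion should be in frame, with its only stop codon at the end. Leave signal-mapping truncations until you know which version works.

2. Add CyaA alone and your established substrate in its validated arrangement.

3. Put the constructs into wild type and the mutant, and confirm full-length expression by blotting. Bear in mind that an abundant fusion may still be undeliverable.

4. Inoculate independent sets of plants, harvest at matched times, and measure cAMP. Set background from your own uninoculated and reporter-only roots, since a cutoff from another system will not transfer.

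5. Check that the established substrate shows secretion dependence in this very assay. Otherwise, you cannot interpret negatives.

6. Score each fusion individually, because averaging a working version with a blocked one can bury a real signal. One version that is reproducibly above background and clearly lower in the mutant is enough to support delivery.

7. If one version is negative and its partner is missing or unexpressed, enter "inconclusive" and make or repair the partner. If both are expressed and negative with sound controls, enter "translocation not detected", along with the orientations and harvest times.

The evidence for this placement effect is narrow and does not establish its frequency or size in rhizobia. Comparing your pairs will show whether it affects your proteins. Finally, success with CyaA at the tail would not prove that the signal lies at the front. That needs separate mapping.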